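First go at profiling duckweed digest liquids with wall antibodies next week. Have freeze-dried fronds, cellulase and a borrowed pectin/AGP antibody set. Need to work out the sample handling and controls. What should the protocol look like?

I'd make alcohol-insoluble residue, digest it briefly, and test the unheated liquids by indirect ELISA. Pilot one sample first, because cellulase preparations often contain pectinases that destroy epitopes or leave fragments too small to coat a plate.

Mill the fronds, wash with 70 to 80% ethanol until pale, rinse with acetone and dry. Duckweed can be very starchy, so destarch with amylase if you'll compare total sugars or growth conditions, bearing in mind that aqueous washes remove some AGP and pectin.

Suspend 10 mg in 1 mL of 50 mM sodium acetate, pH 5, and shake at 40 °C unless the supplier specifies otherwise. Try roughly 0.1 and 1 U cellulase per tube for 1, 4 and 24 hours. Chill on ice for five minutes, spin at 4,000 × g for 15 minutes at 4 °C, and pass the liquid through a low-binding 0.2 µm filter. Freeze aliquots and keep the pellets. Even brief boiling can lower soluble arabinogalactan and RG-I signals, probably by precipitating protein-linked glycans. Duckweed may differ, so compare heated and unheated buffer-only extracts in your pilot.

Thaw aliquots on ice and coat high-binding plates overnight at 4 °C with 50 µL of 1:10, 1:100 and 1:1,000 dilutions in PBS. Block for an hour with 3% milk in PBS, then give the primary and HRP secondary an hour or so each, washing well between steps. Hybridoma supernatants usually work around 1:10 to 1:20. Match the secondary to the borrowed set, since LM and JIM antibodies are generally rat and CCRC antibodies are mouse. Develop with TMB for a fixed time, stop with acid and read at 450 nm.

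Include residue in buffer alone, enzyme alone, uncoated wells and no-primary wells. Use citrus pectin and gum arabic as positives, and also incubate them with your cellulase to reveal side activities. Cold only slows enzymes, so add cellulase to a buffer-only extract just before coating too. If signals fall, use heated aliquots only for antibodies whose signals survived heating. For the main run, use three biological replicates in duplicate wells, comparing equal residue masses at an unsaturated dilution.

If signals fall with digestion time, use less enzyme or a purified endoglucanase. If they are always weak, test a 50 mM CDTA extract of the pellets. Duckweed is rich in apiogalacturonan, so modest homogalacturonan signals needn't mean little pectin.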